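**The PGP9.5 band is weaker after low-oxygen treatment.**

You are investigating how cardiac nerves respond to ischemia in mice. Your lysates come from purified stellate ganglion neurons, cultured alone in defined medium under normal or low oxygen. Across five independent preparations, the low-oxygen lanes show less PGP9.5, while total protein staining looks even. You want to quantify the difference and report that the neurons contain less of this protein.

That reading is sound, and ordinary densitometry is appropriate.

PGP9.5, or UCHL1, becomes misleading when heart muscle is in the sample. Cardiomyocytes appear to supply most of it in healthy mouse myocardium and account for its rise after infarction, so a ventricular homogenate cannot measure nerve supply. Your lysates come from purified neurons grown alone. No cardiomyocytes are present to contribute to the band, and your question concerns the abundance of the protein itself.

Proceed as you would for any quantitative blot.

1. Run a dilution series of pooled lysate, and choose a load at which both PGP9.5 and the total protein stain respond linearly.
2. Load equal amounts of protein, keeping the two conditions from each preparation on the same membrane.
3. Image the total protein stain after transfer and check for bubbles or uneven patches. This is a better reference than GAPDH, which low oxygen can induce.
4. Probe for PGP9.5 and capture an unsaturated image of the band near 25 kDa. Your existing images will serve if they meet these conditions.
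5. Subtract local background and divide each band by the total protein signal in its lane.
6. Average any technical replicates, then divide the low-oxygen value by the normal-oxygen value from the same preparation.
7. Analyze the five log ratios, treating each preparation as one biological replicate. Convert their mean and confidence interval back to a fold change, and plot the individual values.

If the interval supports a decrease, report that low oxygen lowered PGP9.5 relative to total protein in cultured sympathetic neurons. State the oxygen level, exposure time and normalization in the legend. You do not need a myocyte co-stain, fiber counts or knockout heart tissue to draw this conclusion.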